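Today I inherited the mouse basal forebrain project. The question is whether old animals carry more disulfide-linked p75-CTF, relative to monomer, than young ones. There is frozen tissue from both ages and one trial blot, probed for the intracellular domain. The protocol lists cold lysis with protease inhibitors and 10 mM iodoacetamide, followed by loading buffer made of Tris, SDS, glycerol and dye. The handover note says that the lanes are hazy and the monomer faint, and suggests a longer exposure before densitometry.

That loading buffer has no reductant in it. I can see why, but p75-CTF prepared that way can give exactly this haze and weak monomer, probably because some of it is caught in aggregates. Iodoacetamide is no guarantee against that. A longer exposure would only darken everything, and I could still be overstating the dimer.

I will remake the buffer with 1% β-mercaptoethanol, roughly 140 mM. The dimer is held by the transmembrane cysteine, Cys257 in the rat protein, and should survive a dose that clears the haze. Our everyday 5% mix might erase the very band I need.

I know of only one lab's experience behind that number, so I will spend one forebrain lysate on 0%, 1% and 5%, skipping wells between them since reductant spreads. I hope to see a crisp 25–30 kDa monomer alongside a dimer near 50 kDa that collapses on full reduction. If 1% costs me the dimer, I will use less, and if the haze stays, a little more.

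After that, young and old samples get the same buffer, heat and bench time. The ratios will compare the ages, but won't give true proportions in the brain.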